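**Handout: What else came with the treatment?**

For about six hours after live yeast land on cultured gut cells, current crosses the layer less easily. This looks like a strengthened barrier, but can happen while the junctions between cells are loosening. The accumulating yeast may simply obstruct the current themselves.

After immunization with a viral-vector vaccine, the variety of T-cell receptors in the blood can shrink. The encoded antigen seems responsible, but a vector with no cargo can do as much, perhaps because of particle proteins or residues from manufacture.

Both comparisons mistake an effect of adding something for the particular action of interest.

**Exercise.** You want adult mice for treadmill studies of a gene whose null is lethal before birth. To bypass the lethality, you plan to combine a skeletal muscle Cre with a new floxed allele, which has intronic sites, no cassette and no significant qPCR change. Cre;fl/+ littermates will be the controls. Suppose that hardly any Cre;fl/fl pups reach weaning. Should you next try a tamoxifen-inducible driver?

**Solution.** The missing pups differ from the controls in two ways. Complete deletion in muscle is the cargo. Having no unmodified copy anywhere is the accompanying burden, like the vector or the mass of yeast. If that burden is lethal, you would wrongly conclude that developing muscle needs the gene for survival, and lose months on a driver that cannot save the pups. Unlike the resistance reading, these deaths cannot be dealt with by switching assays. You need the equivalent of the empty vector.

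A floxed allele with all these credentials can still be close to null before it meets Cre, possibly because its RNA is mishandled. Mate fl/+ mice without any driver, and see whether a quarter of the weanlings are fl/fl. If they are rare, collect embryos. Examine homozygotes for protein and for the null's known defects in other organs. If their numbers, protein and anatomy are normal, try the inducible driver. If they resemble nulls, obtain a better allele.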